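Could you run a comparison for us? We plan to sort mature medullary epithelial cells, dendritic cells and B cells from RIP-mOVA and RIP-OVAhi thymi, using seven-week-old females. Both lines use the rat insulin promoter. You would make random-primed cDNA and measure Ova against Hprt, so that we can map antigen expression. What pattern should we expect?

Gladly. Bear in mind that you would be naming a mixture after one possible ingredient, which overstates that ingredient most where it is scarce. Arginine-rich histone powder is a familiar example: it gets dosed as H3 although other histones can make up most of its weight.

Random-primed cDNA represents both Ova message and any antisense transcript, and qPCR adds them together. Your map could therefore show expression in cells with no message at all.

Which line gives trouble can't be deduced from the promoter, but the patterns are known. Expect RIP-OVAhi signal only in mature medullary epithelium. Expect RIP-mOVA signal in multiple antigen-presenting subsets, including dendritic cells. Antisense may be responsible, though real expression isn't excluded, so each line needs its own survey and the broad signal needs resolving by strand.

Please send nontransgenic cells, since no RIP-mOVA subset is a safe negative. We will reserve RNA for reverse-primer (sense), forward-primer (antisense) and no-primer reactions, and report sense copies and their share above background. Keep tissue to validate the result by in situ hybridisation.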